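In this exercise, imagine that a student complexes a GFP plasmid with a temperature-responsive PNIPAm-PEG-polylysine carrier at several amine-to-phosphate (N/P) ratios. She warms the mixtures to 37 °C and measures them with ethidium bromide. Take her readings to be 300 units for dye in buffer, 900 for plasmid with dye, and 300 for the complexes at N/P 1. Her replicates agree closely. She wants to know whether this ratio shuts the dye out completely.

Question 1. Do her readings establish complete exclusion?

Answer. They do not. The usual calculation gives 100 × (300 − 300)/(900 − 300) = 0%, but it assumes that the carrier leaves the background unchanged. Carriers of this family can reduce ethidium fluorescence by around a quarter on their own. Her 300 units could therefore be a lowered background plus light from dye that has entered DNA. Close replicates offer no protection, because each has the same bias. For now she can offer only a provisional range, such as 0 to 13% if she assumes at most 25% quenching.

Question 2. How should she repeat the measurement and calculate the answer?

Answer. Each ratio needs its own DNA-free blank, with the same carrier concentration, dye, buffer, incubation and warming. On one plate she reads dye alone (B), free plasmid with dye (D), the complexes (S) and these blanks (P). She calculates q = 1 − P/B at each concentration. If this quenched fraction is always zero within error, her original subtraction stands. Otherwise, she uses 100 × (S − P)/(D − B), keeping B in the denominator because the free plasmid contains no carrier.

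If P were 234 and the other readings stayed the same, q would be 0.22 and the answer would be 100 × 66/600 = 11%. The single blank would have hidden all of that signal. She must measure P herself, as the figure of a quarter is tentative and may not hold in her buffer.

Question 3. What should she check, and what may she claim?

Answer. She should check that the corrected values level off as N/P rises and confirm binding by gel retardation. She may then report relative dye accessibility. It remains approximate, because bound carrier may quench differently from free carrier and intercalated dye may be dimmed too. It is not the percentage of uncondensed plasmid, and any claim about compactness needs light scattering.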